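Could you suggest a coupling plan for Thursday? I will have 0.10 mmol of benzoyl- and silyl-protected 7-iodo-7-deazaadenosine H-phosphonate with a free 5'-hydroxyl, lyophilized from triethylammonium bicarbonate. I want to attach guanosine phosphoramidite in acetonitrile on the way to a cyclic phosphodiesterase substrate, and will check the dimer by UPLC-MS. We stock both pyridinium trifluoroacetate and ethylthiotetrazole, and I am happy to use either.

Your salt will dissolve and couple poorly with either one, so give it a mock detritylation first, which lets it react without added activator.

Stir it in 1.2 mL of dichloromethane with 1.0 mmol of water and about 0.9 mmol of dichloroacetic acid (6% in dichloromethane). At 10 minutes, add about 1.8 mmol of pyridine. Evaporate, then co-evaporate with anhydrous acetonitrile three times. Dissolve everything remaining in 0.25 mL of dry acetonitrile and add 0.13 mmol of amidite in another 0.75 mL. Allow 10 minutes at room temperature, then oxidize with 0.30 mmol of tert-butyl hydroperoxide for 30 minutes.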